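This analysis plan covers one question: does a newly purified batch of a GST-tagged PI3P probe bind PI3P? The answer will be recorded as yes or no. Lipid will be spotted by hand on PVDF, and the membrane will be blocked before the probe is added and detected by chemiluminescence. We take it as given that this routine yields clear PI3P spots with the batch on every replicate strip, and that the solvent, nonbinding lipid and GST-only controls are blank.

Keep the existing procedure, with blocking first, and score the clear spots as binding.

Blocking first becomes a concern when spots on hand-spotted PVDF are faint, erratic or absent, because it can weaken or hide real interactions. The remedy then is to put the dried membrane directly into fresh blocker containing the protein for 1.5 hours. Pre-blocking still detects many interactions, however, and this is one of them. The spots are clear and repeatable, the controls are blank, and a stronger signal could not change a yes into anything else.

The work will proceed as follows.

1. Spot 1 µL of PI3P in 65:35:8 chloroform:methanol:water on replicate PVDF strips, using tenfold dilutions from 10 to 0.01 mg/mL. Add solvent and nonbinding lipid spots, and dry for 30–60 minutes.
2. Block as usual in fresh 3% BSA in PBS with 0.1% Tween 20 (PBST).
3. Add the probe in blocking buffer at its routine concentration, within 1–5 µg/mL, and rock for one hour at room temperature. Treat parallel strips with GST alone and with an established batch of probe.
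4. Wash four times for 10 minutes each in PBST.
5. Incubate with anti-GST and then HRP-conjugated secondary antibody, each in blocking buffer for one hour at room temperature. Repeat the washes after each.
6. Image all strips together by chemiluminescence, avoiding saturation.
7. Check that the PI3P spots appear on each replicate, that the established batch gives its signal, and that the negative controls remain blank.

The report will make no claim about affinity or about lipids that give no spot. A new interaction would need confirmation by liposome sedimentation or microscale thermophoresis, since either overlay format can give false positives, but this pair is already known. With the stated pattern, we will record that the batch binds PI3P and leave the protocol unchanged.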